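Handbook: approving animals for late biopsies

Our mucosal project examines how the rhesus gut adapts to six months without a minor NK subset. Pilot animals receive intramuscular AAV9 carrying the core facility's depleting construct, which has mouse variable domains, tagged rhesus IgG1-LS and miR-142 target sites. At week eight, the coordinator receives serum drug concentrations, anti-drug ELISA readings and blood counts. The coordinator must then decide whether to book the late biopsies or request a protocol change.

These readings arise as muscle secretes antibody, the antibody removes cells, and the host responds to the foreign protein. That response often eliminates heavily mutated HIV antibodies, but against a simple mouse chimera it can stay small and fade.

1. Read all three measurements together, because a positive ELISA alone cannot show that treatment has failed.
2. Book biopsies if drug persists and targets remain absent. A few µg/mL of anti-drug antibody near peak expression is compatible with months of depletion.
3. Leave the construct and medication unchanged in that case. Grafting risks weaker binding, and immunosuppression would confound the gut findings.
4. Repeat the measurements around week 13. Drug normally settles below its peak, so a decline alone is uninformative.
5. Stain for the tag, because coated survivors can masquerade as missing cells. Check receptor-positive CD8 T cells too, since their loss affects interpretation.
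6. Request a review if anti-drug readings climb, drug collapses and targets rebound, which together indicate rejection.
7. Reconfirm depletion before each biopsy, because these expectations rest on limited experience in SIV-infected animals.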